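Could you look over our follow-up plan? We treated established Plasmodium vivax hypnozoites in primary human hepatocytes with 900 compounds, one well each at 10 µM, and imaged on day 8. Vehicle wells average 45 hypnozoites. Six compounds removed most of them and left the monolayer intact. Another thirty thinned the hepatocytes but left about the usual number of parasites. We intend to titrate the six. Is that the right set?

Keep the six, and bring the thirty back as well. Your readout records parasite removal, which often stalls when hepatocytes are poisoned. As dose increases, counts can drop and then climb again, so 10 µM may lie beyond a good compound's useful range. Treat any well missing about a fifth or more of its nuclei as undecided, even with no parasite reduction. Run tenfold and hundredfold dilutions, counting nuclei again, and fully titrate whatever reproducibly lowers hypnozoites without host loss. Expect mostly nonselective compounds, since nobody yet knows how many this recovers.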